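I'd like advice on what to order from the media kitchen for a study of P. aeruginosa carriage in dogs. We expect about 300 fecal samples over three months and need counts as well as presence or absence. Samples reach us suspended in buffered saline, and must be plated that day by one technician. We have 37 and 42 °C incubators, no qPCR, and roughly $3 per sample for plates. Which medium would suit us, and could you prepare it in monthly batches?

I'd order cetrimide agar with nalidixic acid (Pseudomonas CN agar), which suppresses fecal flora well and encourages pigment. Monthly batches are reasonable, stored bagged and dark at 2 to 8 °C. I can't pour them myself, but here is a request for the kitchen:

1. Prepare about 250 plates monthly (5 L), with 200 mg/L cetrimide, 15 mg/L nalidixic acid and 10 mL/L glycerol. Two plates per sample should fit your budget, subject to local prices.
2. Check each batch for sterility, inhibition of E. coli, and P. aeruginosa recovery against nonselective agar, repeating at four weeks.
3. Supply some tryptic soy agar for confirmation.

Spread 100 µL each of the suspension and a 1:100 dilution, incubate at 37 °C, and read at 24 and 48 hours. Record fecal weight and saline volume, since a 10% suspension gives a detection limit of about 100 CFU/g. Confirm each colony type, including unpigmented ones, by oxidase and growth at 42 °C.

If light carriage matters, also enrich 1 mL in acetamide broth for 48 hours and streak onto a third plate, scoring it only as present or absent. Pseudomonas Isolation Agar is a reasonable substitute, though it admits more other pseudomonads. Avoid homemade LB-triclosan, which can undercount P. aeruginosa that has sat in phosphate-buffered saline. Isolation Agar also contains triclosan but seems less affected. Chromogenic agar is easier to read but may exceed your budget. Try a few spiked fecal samples before committing, using several strains held in your saline for the usual time before plating.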